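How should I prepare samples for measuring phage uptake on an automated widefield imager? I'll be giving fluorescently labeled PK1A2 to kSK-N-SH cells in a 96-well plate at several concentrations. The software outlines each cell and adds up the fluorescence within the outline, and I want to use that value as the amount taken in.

A widefield outline includes the cell's surface, so PK1A2 bound to polysialic acid there will be scored as taken in. You need to remove it before imaging. The customary cold acid wash leaves this phage attached, and it also alters the morphology that your outlines depend on.

Before fixing, wash the live cells twice with culture medium. Incubate them three times, five minutes each time, in medium plus 1 mg/mL polysialic acid at 37 °C and 5% CO₂, then wash five times with PBS. This clears all visible surface phage while phage-containing vesicles remain. Keep every round, since the warmth and washing may matter alongside the competitor.

Prepare a control plate loaded at 4 °C, where phage binds but uptake is inhibited. Leave some wells unstripped, and strip others with or without competitor. Look for new vesicles too, as some phage may enter during the warm steps. When the full treatment brings surface signal down to that of wells without phage, apply it across your concentration series and measure background-subtracted fluorescence per cell.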